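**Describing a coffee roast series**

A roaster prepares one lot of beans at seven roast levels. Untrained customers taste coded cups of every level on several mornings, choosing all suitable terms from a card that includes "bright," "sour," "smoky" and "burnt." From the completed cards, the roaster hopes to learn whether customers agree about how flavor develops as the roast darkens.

One customer may pass from "bright" to "smoky" exactly where another passes from "sour" to "burnt." Correlating their term frequencies hides this agreement, even after each term's mean is removed, because different terms are moving.

Work within each customer first. For every two roasts, compute d = √Σ(p − q)², summing over terms, where p and q are the proportions of cups receiving that term at each roast. Then correlate the resulting 21 distances between customers and average over customer pairs. A high mean indicates agreement about which roasts resemble each other, without establishing identical flavor experiences.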